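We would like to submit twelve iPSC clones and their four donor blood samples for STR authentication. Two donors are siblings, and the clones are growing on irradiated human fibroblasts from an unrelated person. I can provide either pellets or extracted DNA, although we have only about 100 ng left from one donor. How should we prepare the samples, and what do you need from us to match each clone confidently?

Please send extracted DNA, with as little feeder carryover as possible, since human feeders add their own STR profile.

1. Passage the clones feeder-free two or three times, or carefully pick colony centres.
2. Include a feeder-only sample so we can recognise residual alleles.
3. Aim for 20 µl at 10 ng/µl or more in low-EDTA TE, measured by fluorometry, and ship chilled.
4. For the limited donor, send about 20 ng at 1 to 2 ng/µl and keep the rest, as each reaction needs only about 1 ng.
5. List tube IDs, concentrations, passages and expected donors, flagging the siblings and any marrow transplant history.

Siblings are readily distinguished unless they're identical twins. Clones from one donor will share a profile, so STR can't detect swaps between them.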